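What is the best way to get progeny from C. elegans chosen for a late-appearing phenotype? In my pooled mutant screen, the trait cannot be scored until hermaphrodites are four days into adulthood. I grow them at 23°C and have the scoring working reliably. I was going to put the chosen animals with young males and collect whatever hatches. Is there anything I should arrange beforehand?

Yes, give them a short FUdR treatment as they reach adulthood. People avoid this drug in breeding animals, but temporary exposure can produce more offspring from Day 4 matings than males alone provide. Start 25 µM at 48 hours after egg preparation and end it at 72 hours by washing onto seeded, drug-free plates. After selection, add unmutagenized Day 1 males to replace the depleted sperm. The evidence is slim, so check viable brood counts in treated and untreated wild type, with and without mating. The drug may confound germline or DNA replication phenotypes.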